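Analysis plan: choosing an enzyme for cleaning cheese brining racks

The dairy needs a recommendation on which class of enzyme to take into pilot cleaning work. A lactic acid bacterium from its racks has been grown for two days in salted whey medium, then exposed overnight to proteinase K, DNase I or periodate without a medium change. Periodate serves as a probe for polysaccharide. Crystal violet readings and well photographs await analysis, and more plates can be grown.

The recommendation depends on separating removal from changes in dye uptake. Protease and periodate can increase staining of established films, possibly by opening up a layer that stays attached. A ranking by absorbance alone could mistake this for stimulated growth.

For each reagent, we will calculate R = (treated absorbance − its cell-free blank) / (buffer control absorbance − its cell-free blank) and use two-sided tests. Plates will be repeated if controls lacked any buffer ingredient, particularly SDS, which can bind the dye.

An R above one will prompt inspection of the photographs and attached cell counts on fresh plates. Equal or lower counts will point to altered dye binding, and higher counts to growth or better retention. Neither will show that the target polymer is absent.

DNase will remain a full candidate. Extracellular DNA may support even a two-day-old film, and the enzyme can reduce staining in salty spent medium. If R is near one, we will verify activity in that medium before rejecting it.

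These possibilities rest on limited evidence, so we will recommend whichever class demonstrably reduces this isolate's attached biomass.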